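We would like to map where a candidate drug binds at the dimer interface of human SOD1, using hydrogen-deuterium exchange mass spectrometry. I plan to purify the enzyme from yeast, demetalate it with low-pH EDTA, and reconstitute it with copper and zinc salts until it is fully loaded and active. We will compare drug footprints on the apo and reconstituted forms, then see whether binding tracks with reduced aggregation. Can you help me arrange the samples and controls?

Establish what protein you are mapping first. Your reconstitution route costs SOD1 most of its free cysteine labeling, and full loading and activity will not reveal that. One free cysteine lies near the dimer interface, so an effect on drug binding is worth checking. A changed footprint cannot automatically be assigned to metals.

1. Save enzyme straight from the yeast purification, along with plenty of the first apo batch. Measure copper and zinc in both and in the reconstituted material.

2. Test the thiols of all three before adding drug. Combine 0.5 mg/ml protein and 3 mM fresh maleimide-PEG (5 kDa) in pH 7 buffer containing 50 mM MOPS, 0.1 M NaCl and 1% SDS. Hold at 37 °C for 3 hours, then look for shifted chains by SDS-PAGE. Oxidation probably explains the loss after reloading, but this gel cannot identify the chemistry and may underread buried cysteine.

3. Collect footprints and aggregation curves for all three, with and without drug. Pay particular attention to the drug-free curves. According to reports, reconstituted SOD1 can fail to aggregate under conditions where the yeast-loaded enzyme does, which would leave your drug nothing to prevent.

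4. If you see that extra resistance, remove the metals again by extensive dialysis against 0.1 M sodium acetate plus 10 mM EDTA at pH 3.8. Confirm their removal and redo the labeling.

5. Repeat the aggregation assay unchanged, using the first apo batch as the positive control. If aggregation resumes, the metals supplied the resistance, but that finding applies only to modified SOD1 unless labeling comes back as well. If the control alone aggregates, regard the preparation as persistently altered. Repeating the footprint on the twice-stripped sample is also worth trying.

If labeling or aggregation fails to recover, build your binding map from the apo and as-purified enzyme, and present it at the measured occupancy without claiming that it describes fully loaded SOD1.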